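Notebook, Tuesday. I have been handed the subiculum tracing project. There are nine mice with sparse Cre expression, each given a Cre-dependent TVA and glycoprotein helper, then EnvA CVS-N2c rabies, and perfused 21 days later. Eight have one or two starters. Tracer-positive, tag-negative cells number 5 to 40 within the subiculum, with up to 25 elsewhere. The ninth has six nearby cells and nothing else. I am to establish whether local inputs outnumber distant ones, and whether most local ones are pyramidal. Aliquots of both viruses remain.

Before dividing anything, I need to know how many nearby cells would light up with no starter at all. A helper can leak enough TVA without Cre to admit tracer while its tag remains invisible. Neither a split ATG nor good pseudotyping rules this out. The leak apparently supplies too little glycoprotein for distant spread, so it would inflate only my numerator, possibly by as much as the real signal.

So the priority is several no-Cre mice, using the leftover aliquots with the same doses, coordinates and section sampling. They must go the full 21 days, since stopping early would underestimate a background that accumulates. Someone else's figure will not do for our viruses.

Once I have them, I will do the following.

1. I will count local non-starter cells (L) and distant cells (D) in each experimental brain, and local cells (B) in each control. I will check that controls have no distant cells and compare how far local labelling extends in the two groups.
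2. My estimate will be (mean L − mean B)/mean D, with an approximate interval from bootstrapping mice in both groups. I will avoid logs, as differences may be zero or negative.
3. Using the largest control count, Bmax, I will calculate (L − Bmax)/D wherever D is above zero. Brains with L no greater than Bmax stay in, marked as locally indistinguishable from background.
4. Where L exceeds Bmax, I will assume all background is pyramidal and see whether (C − Bmax)/(L − Bmax) still exceeds half, C being the local pyramidal count.
5. I will tabulate raw, control and corrected numbers, and claim only what holds afterwards.

The ninth mouse probably shows background alone. I should not assume a dead starter, since visible damage with this strain typically comes after about a month.

Subtraction will not tell me which individual cells are connected, and a few controls give no strict ceiling. If we cannot run them, I can offer only an upper estimate of the labelling ratio, with no claim of local dominance.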